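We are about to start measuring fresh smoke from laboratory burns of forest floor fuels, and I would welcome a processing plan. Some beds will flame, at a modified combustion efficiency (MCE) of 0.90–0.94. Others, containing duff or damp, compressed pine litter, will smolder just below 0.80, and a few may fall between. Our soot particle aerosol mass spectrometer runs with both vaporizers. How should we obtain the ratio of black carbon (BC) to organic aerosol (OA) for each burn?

End the BC sum at C₄⁺ for your smoldering burns, so that it contains only the carbon clusters at m/z 12, 24, 36 and 48. The upper limit looks like a minor setting, but in this smoke about 90% of apparent BC lies above it, with C₅⁺ the biggest contributor. Including that signal drives BC/OA above thermal-optical values. The restricted sum agrees with them in both burning regimes, and the unrestricted one remains fine for your flaming beds.

Then confirm the choice on your own system.

1. Collect filters alongside the spectrometer and analyze them thermal-optically with NIOSH-870. Correct for adsorbed vapor and calculate BC/OA = elemental carbon / (1.8 × organic carbon). Be sure to cover the burns at intermediate MCE, where neither sum can yet be taken on trust. Smoldering ratios will be so close to zero that even filters rank them poorly.

2. For one smoldering sample, compare the high-resolution signal from C₅⁺ upward, per unit OA, with the laser on and off. The excess most likely comes from organics charring in the 1064 nm beam, but it might reflect overlapping ions, such as C₂H₄O₂⁺ at m/z 60. If the signal remains without the laser, try a new peak fit, or try subtracting the laser-off signal multiplied by (laser-on OA / laser-off OA). Resolved peaks seen only with the laser point toward charring or truly refractory material.

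3. Work out BC/OA with your customary sum and with C₁⁺–C₄⁺, and compare each with the filter ratio. This tests the ratio only, and the restricted sum's accuracy for absolute BC mass is still undetermined.

Where your customary sum agrees, carry on with it. Where neither agrees, publish the filter value. Where only C₁⁺–C₄⁺ agrees, make C₄⁺ your cutoff.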